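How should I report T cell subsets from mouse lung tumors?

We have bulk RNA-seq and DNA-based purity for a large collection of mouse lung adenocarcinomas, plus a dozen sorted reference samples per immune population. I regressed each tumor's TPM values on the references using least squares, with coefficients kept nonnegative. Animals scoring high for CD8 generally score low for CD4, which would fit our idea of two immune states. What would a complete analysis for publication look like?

On a linear scale, a handful of genes can decide an entire least squares fit, because a residual ten times larger carries a hundred times the penalty. CD4 and CD8 profiles are so alike that one huge transcript can send their shared signal to whichever matches it slightly better. Across animals, this can mimic two immune states.

Work within this one tumor type:

1. Keep immune signature genes that fall as DNA-based purity rises (r ≤ -0.2, P ≤ 0.05).
2. Batch-correct tumors and references jointly. Take median profiles from at least ten samples per population. Where profiles correlate at 0.9 or more, retain only one.
3. Exclude every gene in the top 1% of signature expression in any reference.
4. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0. Here Y_g is tumor expression of gene g, X_gc is its expression in population c, and f_c is abundance.
5. Compute Pearson r between the CD4 and CD8 estimates across tumors.
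6. If r ≤ -0.3, find the most expressed remaining signature gene in each tumor. Remove their union from all tumors and the reference, and fit again.
7. Repeat until r is above -0.3, and carry those estimates forward.

Step 6 matters most, since step 3 cannot see genes that are extreme only in tumors.

Publish the excluded genes and the starting and final correlations. The last value comes from your stopping rule, so it is neither a finding nor validation. The cutoff is heuristic and an accuracy gain is unproven. Confirm that you lost few genes, retained discriminating markers, and agree with subset staining. An independently confirmed inverse relationship should stand.

If the anticorrelation will not lift or the markers run out, publish combined T cells. Compare each coefficient only across these tumors, and never present their quotient as a CD4:CD8 cell ratio.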